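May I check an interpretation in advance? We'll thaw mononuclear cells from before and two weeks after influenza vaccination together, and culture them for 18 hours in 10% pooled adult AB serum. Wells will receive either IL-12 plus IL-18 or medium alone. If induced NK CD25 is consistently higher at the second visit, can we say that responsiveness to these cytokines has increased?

You're comparing visits against a fixed background, which can mislead when the background itself drives the marker. In cultures containing influenza antigen, the pool's IgG can bind it and engage NK Fc receptors, supporting CD25 and CD107a similarly at both visits. Labs report mixed results on that, so it needs checking in antigen-stimulated assays.

That route requires antigen, however, and none of your wells receives any. The anti-influenza antibodies have nothing to form complexes with, and IL-12 plus IL-18 induces CD25 without them.

So yes, a consistent increase would support greater responsiveness to those cytokines after vaccination. Keep your single lot of intact serum, subtract each sample's medium-only value, and compare visits within donors as planned. Report that comparison by cytomegalovirus status, since enhancement may appear mainly in seropositive donors.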